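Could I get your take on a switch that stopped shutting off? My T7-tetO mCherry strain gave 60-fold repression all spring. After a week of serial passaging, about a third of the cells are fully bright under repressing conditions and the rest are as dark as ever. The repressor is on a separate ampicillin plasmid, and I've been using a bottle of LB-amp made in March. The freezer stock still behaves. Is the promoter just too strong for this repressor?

Probably not. An overly strong promoter would leak in every cell, and your freezer stock still works. A fully bright subpopulation means some cells have lost repression altogether, for one of two likely reasons:

- Most likely, they lost the repressor plasmid. Ampicillin decays in stored medium, and beta-lactamase destroys what remains, so plasmid-free cells can survive repeated passaging.
- Less likely, a mutation or insertion has knocked out the repressor or operator, and that lineage has spread.

To tell them apart, streak the passaged culture on plates selecting only for the reporter, then patch about 20 bright and 20 dark colonies onto fresh ampicillin or carbenicillin plates. If only the bright ones fail to grow, it is plasmid loss. If they stay resistant, sequence both plasmids from a couple of bright colonies.

Meanwhile, discard the March bottle and restart from a single colony off the freezer stock. Use carbenicillin at 100 µg/mL, added on the day, since it is more stable. Start each experiment from a fresh streak, and when you must passage, spin down and resuspend in fresh medium to remove carried-over beta-lactamase.

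If long passaging is essential, move the repressor to a compatible plasmid with a different marker, such as chloramphenicol, or integrate it. Treat repression figures from that week with caution, since even a few bright cells distort a bulk reading.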